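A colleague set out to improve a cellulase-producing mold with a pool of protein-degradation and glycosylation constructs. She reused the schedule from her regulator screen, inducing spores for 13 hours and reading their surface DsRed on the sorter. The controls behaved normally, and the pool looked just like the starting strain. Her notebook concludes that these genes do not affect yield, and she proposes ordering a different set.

The conclusion is premature. Regulators can change reporter expression within hours, whereas her new constructs probably help only when the cell is exporting large amounts of protein. Her germlings may never have reached that state.

She should repeat the screen with the same pool, giving pregrown mycelium about 72 hours on 2% microcrystalline cellulose and carrying the parent alongside. Digestion at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, under osmotic protection, will yield protoplasts small enough to sort. It is natural to assume that DsRed would vanish with the wall, but enough generally remains for selection.

After filtering, she should gently sort any cells beyond the parent's range into regeneration medium containing 1 M sorbitol, budgeting for about one survivor per three wells. Continued overlap calls for a later sample.

Support for the timing explanation is slim, as this approach also changes the inducer and cell form. Flask enzyme assays against a marker-matched parent and random transformants will show whether she has gained anything.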